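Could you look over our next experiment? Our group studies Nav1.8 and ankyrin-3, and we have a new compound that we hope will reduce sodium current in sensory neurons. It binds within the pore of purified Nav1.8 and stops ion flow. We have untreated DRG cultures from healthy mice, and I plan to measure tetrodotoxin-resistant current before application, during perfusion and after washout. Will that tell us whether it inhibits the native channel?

Yes, go ahead with those cultures as they are. Neurons need cAMP sensitization when a treatment works by detaching Nav1.8 from ankyrin-3, because that mechanism has little measurable effect at rest. Your compound plugs the pore, so it can act on the channels already conducting in resting cells.

Obtain a stable baseline in 500 nM tetrodotoxin, perfuse the compound until the response levels off, and wash it out. Calculate fractional inhibition as 1 − (peak current with compound/baseline peak current). Run vehicle controls with the same timing to account for rundown.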